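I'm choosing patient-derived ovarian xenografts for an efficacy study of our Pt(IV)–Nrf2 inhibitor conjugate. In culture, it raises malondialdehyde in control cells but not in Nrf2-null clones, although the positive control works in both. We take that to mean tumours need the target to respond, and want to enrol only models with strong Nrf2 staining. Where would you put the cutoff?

A cutoff is premature, because those clones may never have activated the conjugate. Nrf2 supports the cell's reducing capacity, and Pt(IV) needs reduction to shed its payloads. Your stain could end up selecting tumours for their ability to release drug. The positive control cannot distinguish these explanations.

First, follow controls and clones over a time course. Use total cellular platinum for uptake, and calculate release as DNA-bound platinum divided by total cellular platinum. Alongside vehicle and conjugate, include dose-matched inhibitor, cisplatin, and their mixture. Free cisplatin needs no reduction, so it shows what active platinum does in each line.

If uptake and the ratio are comparable, target dependence is supported, and you can develop a cutoff across models with varied staining. If uptake holds but the conjugate's ratio falls, keep weakly staining models and measure release in tumours too.

Don't substitute a glutathione assay, since protein cysteines may do the reducing. Published findings on Pt(IV) activation conflict, so verify it with your own conjugate.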